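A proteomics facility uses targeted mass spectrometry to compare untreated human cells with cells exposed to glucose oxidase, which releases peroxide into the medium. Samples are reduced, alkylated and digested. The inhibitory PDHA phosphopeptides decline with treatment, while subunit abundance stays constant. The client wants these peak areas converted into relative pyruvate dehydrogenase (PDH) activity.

Begin with what catalysis requires. Pyruvate is processed by unphosphorylated PDHA, and the resulting acetyl group passes through a working E2 subunit, DLAT. As a simple model, activity is proportional to E × (1 − p) × r, where E is enzyme abundance, p is the phosphorylated fraction, and r is remaining DLAT function.

At constant abundance, with t denoting treated and c denoting control, this gives:

Activity ratio = [(1 − p_t)/(1 − p_c)] × (r_t/r_c).

Phosphopeptides inform only the first factor. Peroxide lowers the second by reversibly oxidizing DLAT Cys488, Cys586 and Cys618, and reduction before digestion erases that evidence. Whenever the second factor falls below the reciprocal of the first, activity declines despite dephosphorylation. That is the likely outcome here. Oxygen uptake cannot supply the missing factor, since glutamine use can raise it independently.

The ratio must therefore be measured. Isolate mitochondria from fresh cultures with phosphatase inhibitors and no reductant, determine PDH rate per unit protein, and divide treated by control. Laboratories disagree about the effect, and continuous exposure needs its own testing, so check each dose and duration.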